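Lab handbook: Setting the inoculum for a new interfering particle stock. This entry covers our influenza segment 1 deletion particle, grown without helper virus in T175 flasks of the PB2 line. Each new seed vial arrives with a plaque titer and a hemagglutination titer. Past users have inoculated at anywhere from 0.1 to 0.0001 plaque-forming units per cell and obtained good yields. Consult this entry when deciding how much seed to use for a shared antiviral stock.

Choose the inoculum by measured interference, starting around 0.01. Our line makes the deleted segment unnecessary, so sparse inoculation can give normal titers but over tenfold weaker suppression, probably because particles lacking it spread.

1. Inoculate at 0.1, 0.01, 0.001 and 0.0001, because evidence for any one optimum is thin. Harvest each at peak plaque titer, before activity decays.
2. Quantify the deletion junction and segments 5 and 8 in released particles by RT-qPCR. Replicate, because readings can vary by 40–50%.
3. Divide junction copies by the reference mean. A decline while the references agree points to segment loss.
4. Examine every segment by RT-PCR to catch new deletions. Clean bands cannot exclude loss.
5. Measure suppression in parental cells challenged at 0.01, because heavy challenges mask differences. Count plaques on parental cells, because hemagglutination includes defective progeny.
6. Keep the most suppressive condition, consulting RNA and titer together, since RNA-rich stocks can still be weak. Repeat whenever seed or scale changes.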